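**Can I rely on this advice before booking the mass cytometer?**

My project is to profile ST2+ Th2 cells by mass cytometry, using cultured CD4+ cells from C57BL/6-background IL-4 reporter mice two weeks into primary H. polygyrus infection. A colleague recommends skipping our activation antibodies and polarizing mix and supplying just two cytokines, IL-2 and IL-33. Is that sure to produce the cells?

**Best answer**

Yes. It is established for that background and infection, and your instrument does not alter the culture. Keeping anti-CD3/CD28 polarization would leave ST2+ Th2 cells both rarer and fewer, despite added IL-33. Without it, expect ST2 on just over half of the IL-4 expressers.

Plate total CD4+ cells at 0.5 million/mL with human IL-2 (100 U/mL) and IL-33 (25 ng/mL). If you need more events, include TSLP and IL-25 at 25 ng/mL apiece, as the gain requires both. Book the instrument around a day-five harvest.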